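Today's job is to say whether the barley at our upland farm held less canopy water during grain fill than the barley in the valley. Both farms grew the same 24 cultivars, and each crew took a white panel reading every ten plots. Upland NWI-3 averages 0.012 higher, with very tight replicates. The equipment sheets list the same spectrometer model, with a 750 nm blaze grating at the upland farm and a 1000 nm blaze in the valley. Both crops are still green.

Two spectrometers with different gratings can report different 970 nm indices for one canopy, even when both are white referenced. The likely reason is that silicon responds weakly there, so stray light and leftover dark signal, which the panel does not cancel, count for more. With NWI-3 = (R970 − R880)/(R970 + R880), reading the band ratio 2% high adds about 0.01 and makes the barley look drier. That is nearly my whole gap, and tight replicates would not expose it. The evidence is too slim to predict our offset or its direction, so what I need most is both units over the same barley at the same moment.

First I will write down each unit's mirrors, grating, and processing settings. For now, farm and instrument are confounded.

Next I will take the upland unit to the valley and trigger the two together, with equal height, field of view, and smoothing, and a shared panel. I need lush and parched plots covering the range seen at both farms.

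Taking the valley unit as my reference, I will compute d = valley unit − upland unit for each plot and graph it against the average of the two readings. A level scatter means I add mean d to every upland value. A tilt means I fit a slope and intercept by Deming regression, because both units have error.

Then I will try the conversion on plots left out of the fit, ideally on a second day, and look for differences centered on zero. I will call the upland crop drier only if the corrected gap exceeds the combined sampling and calibration uncertainty.

If the unit cannot travel, I can still rank cultivars within each farm and session. Centering by farm would erase the very difference I was asked about, so that answer would have to come from leaf water potential, backed by stomatal conductance.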